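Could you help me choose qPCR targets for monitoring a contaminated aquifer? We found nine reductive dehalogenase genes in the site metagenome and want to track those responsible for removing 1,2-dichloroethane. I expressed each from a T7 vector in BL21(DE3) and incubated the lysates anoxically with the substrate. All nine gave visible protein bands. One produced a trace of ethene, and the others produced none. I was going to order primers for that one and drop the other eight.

Hold the primer order, because your eight negatives are inconclusive. These enzymes need cobalamin and two iron-sulfur clusters, and T7 expression in BL21(DE3) can leave too little activity to reveal a real substrate.

1. Clone a known dichloroethane dehalogenase under trc and use DH5α. This can be substantially better even with only native B12 uptake. If you can get a strain engineered for iron-sulfur assembly, try that first.
2. Add btuCEDFB on pRSFDuet. Its T7 promoters do not rule out DH5α, where it can roughly double activity.
3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Stay anoxic afterward.
4. Assay with titanium(III) citrate and methyl viologen. The host preference has narrow support, so compare product per amount of cells against BL21(DE3) with identical plasmids, and against an empty helper.
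5. Rescreen all nine in the best system, then design primers for the positives. Loading varies widely between enzymes, so measure cobalt per purified protein before dismissing any remaining negative.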